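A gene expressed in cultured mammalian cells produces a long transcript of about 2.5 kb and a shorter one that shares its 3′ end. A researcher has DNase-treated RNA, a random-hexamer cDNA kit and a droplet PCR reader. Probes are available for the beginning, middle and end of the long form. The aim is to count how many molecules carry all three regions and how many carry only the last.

**How should the cDNA be made?**

Each RNA must become one continuous cDNA. Hexamers copy it in pieces that enter different droplets, so long transcripts look short. Reverse transcribe about 500 ng of gently extracted RNA, with an integrity number above 9, using SuperScript IV and one gene-specific primer just downstream of the last amplicon. Then partition the cDNA. This preserves linkage over nearly 3 kb. One-step RT-ddPCR with Poisson-corrected linkage is better supported for two-region assays on purified synthetic RNA.

**How are complete molecules counted?**

Dilute until fewer than 20% of droplets contain any target, which limits chance sharing. Complete molecules per droplet approximate −ln(1 − f), where f is the triple-positive fraction of all droplets. Count 3′-only molecules similarly, divide by droplet volume and correct for dilution.

**What makes the counts believable?**

Either workflow can make intact RNA look fragmented, and labs' results differ for unknown reasons. Run full-length DNA, aiming for under about 6% partial patterns, then compare a synthetic RNA's corrected intact fraction with electrophoresis. Finally, confirm that knocking down the long form leaves short-form counts steady.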